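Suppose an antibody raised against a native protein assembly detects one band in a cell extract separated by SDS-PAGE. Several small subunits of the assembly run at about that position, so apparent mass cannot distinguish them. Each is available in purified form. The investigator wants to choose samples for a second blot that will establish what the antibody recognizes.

Start with what produces signal. Electrophoresis sorts chains by mobility, so similarly migrating partners land on the same patch of membrane. As SDS is removed, they may reassociate. A band therefore shows only that the patch contains an epitope at probing time. This is the likely reason a nanobody can give a crisp band while recognizing only H2A–H2B dimers.

Now call the partners A and B. An epitope on A predicts signal from A alone and from A plus B. An epitope requiring both predicts signal only from the mixture. An unrelated target predicts neither. Individual lanes cannot distinguish the last two cases, so the blot needs A, B and equimolar A plus B beside extract. Hold each subunit's amount constant to isolate the partner's effect, and keep the original electrophoresis and transfer to maintain overlap.

Partner dependence makes two further predictions to test. Blotted A, incubated with soluble B and washed, should react, whereas buffer-treated A should not. In ELISA, assembled AB should react while verifiably coated subunits should not. Neither result distinguishes a shared surface from one chain folding the other. The behavior's prevalence remains unknown.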